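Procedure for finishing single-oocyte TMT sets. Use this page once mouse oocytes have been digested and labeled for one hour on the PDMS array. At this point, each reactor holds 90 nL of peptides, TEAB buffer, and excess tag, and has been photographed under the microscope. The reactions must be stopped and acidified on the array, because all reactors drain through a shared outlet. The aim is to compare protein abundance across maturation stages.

Most people would reach for hydroxylamine, as they do in tubes. Avoid it here, because following it with formic acid inside PDMS can create bubbles and darkened channels, putting sample recovery at risk.

1. Load 30 nL of 200 mM Tris, pH 8, per reactor. The resulting 50 mM Tris captures excess TMT and avoids the bubbling without a change from TEAB.
2. Shake for one hour. Mixing can occupy the first 20 minutes, so a short quench may leave active tag.
3. Load 120 nL of 10% formic acid and let it mix. This gives 5% acid in preparation for cleanup.
4. Compare each reactor with its earlier photograph. It should be equally clear, since darkening may signal damaged polymer.
5. Collect the pool and desalt on C18 to remove Tris and other salts.

These conditions work but may not be optimal. Rehearse them on a spare array, adding unlabeled peptide after step 2. If that peptide becomes tagged, lengthen the quench or use more Tris.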